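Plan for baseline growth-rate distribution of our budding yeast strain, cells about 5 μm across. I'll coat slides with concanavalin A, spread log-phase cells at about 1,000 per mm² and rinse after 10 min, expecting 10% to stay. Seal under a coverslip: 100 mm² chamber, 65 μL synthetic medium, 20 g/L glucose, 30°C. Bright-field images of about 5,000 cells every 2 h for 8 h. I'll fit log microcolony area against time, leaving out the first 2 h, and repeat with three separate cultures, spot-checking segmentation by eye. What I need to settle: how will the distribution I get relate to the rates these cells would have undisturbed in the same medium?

If I picture myself as one of these cells, I leave a log-phase culture, stick by my wall to a lectin, get rinsed, and find myself back in the same medium at 30°C. Provided the rinse is warm medium, that is a brief disturbance, and the discarded two hours cover about one generation of recovery.

Do my neighbours then starve or inhibit me? About 10,000 cells remain in 65 μL, or 150,000 per mL. Assuming roughly 0.4 per hour, we multiply about 25-fold, to around four million per mL, which is still an ordinary log-phase density. I estimate that we use only a few percent of the 1.3 mg of glucose. My nearest neighbour is typically 50 μm away, and small molecules diffuse that far in seconds, so neither a depleted pocket nor a pool of waste builds up. To create a slow subpopulation, glucose would have to fall locally by well over tenfold, which is far out of reach.

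The seal could leave me short of oxygen late in the run. However, at this glucose concentration I mainly ferment, and the sterols and unsaturated lipids I have already made should carry me through the last division or two. Any effect should be small and would appear as a shared late bend in the curves.

Finally, does my colony's area track its growth? At a few dozen cells it should still be mostly flat. Some close pairs will touch by the end, so I would stop those tracks before contact, which usually leaves earlier frames to fit.

I expect the distribution to be a good approximation of undisturbed growth in this medium, with a similar centre and a slow tail that is real. Each value is a lineage average over hours two to eight, so brief single-cell fluctuations will be smoothed and measurement error will add a little width. I would run it as planned.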